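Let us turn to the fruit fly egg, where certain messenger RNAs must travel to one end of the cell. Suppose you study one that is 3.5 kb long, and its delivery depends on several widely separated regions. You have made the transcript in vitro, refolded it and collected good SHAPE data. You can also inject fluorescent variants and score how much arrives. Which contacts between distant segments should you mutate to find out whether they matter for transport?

Most of you would fold with the data and choose the least reactive helices. Consider what that does. The program adds a pairing energy of m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, any reactivity above about 0.36 makes that term a penalty. Yet your tube contained no transport proteins. A helix that needs them, or forms fleetingly, may have been open, and you are now scoring against it. Extra sampling and small parameter changes may never bring it back.

First, then, fold the entire message both with and without SHAPE. Allow any pairing distance, force only independently verified structures, and sample suboptimal folds in each run.

Second, pool the long-range helices and mark them as shared, SHAPE-only or thermodynamics-only. Expect plenty of disagreement.

Third, spend injections on every class, perhaps four, three and three out of ten candidates. Rank by pairing probability inside each class, because an average punishes helices that only one run finds.

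Fourth, and please underline this, keep thermodynamics-only candidates even when a strand is reactive or has a nearby partner. A working partner can wait in a hairpin loop or a competing stem. Probing that sample again cannot settle the matter.

Fifth, look for complementary stretches that the SHAPE model brings close without joining. Count the base pairs crossed between them, and treat a few tens as a hint.

Sixth, mutate each strand, then combine the changes to restore pairing. Independent defects multiply, so if each single gives half of normal delivery, you predict a quarter for the double. Delivery clearly above that product and both singles supports pairing, even without full rescue. Repeat weak effects under competitive or limiting conditions.

The evidence for this strategy is slim, and neither the split nor the closeness hint is validated, so tally your own hits. Remember also that standard folding omits pseudoknots. A pairing missing from both lists may still be real.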